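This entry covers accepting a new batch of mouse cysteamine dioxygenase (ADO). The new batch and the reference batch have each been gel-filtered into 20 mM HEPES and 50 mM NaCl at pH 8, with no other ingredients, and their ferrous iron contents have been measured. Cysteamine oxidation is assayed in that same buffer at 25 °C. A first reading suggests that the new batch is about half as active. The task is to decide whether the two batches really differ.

The usual approach is to compare rates side by side, which can mislead when the reactions contain substantially different amounts of glycerol. At around 55%, glycerol raises the efficiency of mouse ADO roughly sevenfold, apparently by promoting two-point binding of cysteamine to the iron. A solvent difference can then pass for a better enzyme. Here, both batches have been exchanged into the same glycerol-free buffer, and the aim is only to compare them. The ordinary assay is therefore the right one.

1. For each 1 mL reaction, use 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl and water, allowing for enzyme and substrate. Prepare one master mix so that both batches see identical conditions.

2. Equilibrate it with air at 25 °C, because temperature and dissolved oxygen both affect the rate.

3. Add equal concentrations of ferrous enzyme. Matching total protein would count molecules that have ferric iron or none.

4. Start with freshly dissolved cysteamine, since old solutions oxidize. Cover concentrations on both sides of KM, which is several millimolar.

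5. Record replicate initial rates, alternating batches to spread any drift. Subtract enzyme-free blanks to remove background oxidation.

6. Fit v = kcat[E][S]/(KM + [S]) for each batch, and compare kcat and kcat/KM with their uncertainties. A full curve is more informative than the single first reading.

7. Check hypotaurine in representative reactions, because oxygen can be consumed without yielding product.

8. Apply the lab's normal acceptance limit. If the gap disappears after correction for ferrous content, it reflects the amount of active enzyme. If it persists, treat it as a real difference between the preparations and review the purification. File the buffer composition with the result so that the next comparison can match it.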